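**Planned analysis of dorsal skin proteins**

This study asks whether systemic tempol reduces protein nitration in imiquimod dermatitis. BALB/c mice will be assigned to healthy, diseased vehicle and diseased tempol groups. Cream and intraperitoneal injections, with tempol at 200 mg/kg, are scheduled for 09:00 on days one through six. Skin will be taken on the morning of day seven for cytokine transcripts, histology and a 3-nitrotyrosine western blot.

A full day separates the last injection from the harvest. By then, the fall in 3-nitrotyrosine that follows tempol within 30 minutes is expected to have reversed, regardless of histological benefit.

We will therefore add a satellite cohort, euthanized 30 minutes after its day-six injection, as the primary test of drug action. Using separate animals protects the transcript measurements from an extra dose. Vehicle mice will follow identical cream and injection timing, dosing will be staggered, and skin will be snap-frozen on excision.

Samples will be homogenized in 2% SDS buffer containing protease inhibitors and loaded at about 50 µg. The outcome will be total lane intensity divided by GAPDH intensity. Provided that diseased vehicle skin exceeds healthy skin, we will estimate the difference between tempol and vehicle separately for each harvest.

Day-seven blots will address persistence only, and a null result there will not count as drug failure. The early interval has limited support and may not be the peak, which only a fuller time course could locate.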